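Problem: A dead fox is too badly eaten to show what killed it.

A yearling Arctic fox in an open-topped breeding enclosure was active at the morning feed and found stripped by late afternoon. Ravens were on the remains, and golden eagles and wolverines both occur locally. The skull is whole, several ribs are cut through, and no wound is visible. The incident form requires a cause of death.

Explanation: Birds can eat away the fatal wounds within hours. However, a fox that bites an attacking eagle may keep feathers in its mouth.

Action:

1. Before moving the head, note whether the jaws are shut. Open them and search the teeth, cheeks, tongue and throat.
2. Photograph any feathers, lift them out with clean forceps and store them dry, separate from loose feathers nearby. Get specialist or DNA identification, since ravens and meals also supply feathers.
3. Swab wound edges for DNA, then skin the head and forequarters. Search the nape and shoulders for punctures with hemorrhage. A whole skull does not clear an eagle.
4. Look for tooth marks on the ribs before suspecting a wolverine. Eagles also sever ribs, and either finding shows only who fed.

What to enter: Write "eagle predation" for talon wounds that bled, "probable eagle predation" for eagle feathers in the mouth with no other killer indicated, and "undetermined" for feeding signs alone. An empty mouth rules nothing out. The evidence behind these signs is thin, so check tracks and any footage.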